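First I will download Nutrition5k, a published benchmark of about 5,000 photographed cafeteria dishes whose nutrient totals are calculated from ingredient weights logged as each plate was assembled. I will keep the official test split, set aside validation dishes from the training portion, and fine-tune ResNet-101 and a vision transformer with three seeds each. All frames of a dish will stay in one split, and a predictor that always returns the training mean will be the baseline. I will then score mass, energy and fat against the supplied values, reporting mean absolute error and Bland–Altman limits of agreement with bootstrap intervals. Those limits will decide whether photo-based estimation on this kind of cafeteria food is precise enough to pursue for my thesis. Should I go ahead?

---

Leakage would make the limits look too good, but frames of a dish stay together and the official test split remains untouched, so there is little to fear there. Training luck is covered by three seeds, and the mean predictor will show whether either network has learned anything useful. Hidden oil will probably make fat hard to estimate, but that is a real limitation of photographs and belongs in the result.

The reference values deserve more thought. They are calculated from weights logged during assembly, so a missed tare, a wrong unit or a misidentified ingredient passes directly into the totals. Mass, energy and fat can then agree perfectly with the ingredient list while describing a plate that never existed. Bland–Altman limits measure disagreement without telling us which side is wrong.

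Could a rare mistake matter? Suppose we have 500 test dishes and a true error standard deviation of 60 grams, giving limits of about 120 grams either side of the bias. One label wrong by 3,000 grams adds nine million divided by 500, or 18,000, to a variance of 3,600. The standard deviation becomes about 147 grams and the limits approach 290, while mean absolute error rises by only six grams. A single record could thus reverse the thesis decision. Every seed and architecture would face the same bad label, and bootstrapping would merely resample it.

We should go ahead, but audit the labels before training. We cannot tell how many gross errors fall in the test split, though we can be sure that very few would suffice to distort the limits. Using rules fixed before seeing predictions, we should flag implausible ingredient weights and dish totals in every split, compare them with the photographs, and correct or exclude only demonstrable mistakes. We should then report results against both the supplied and audited values, keeping the former for comparison with the benchmark and letting the latter decide whether the thesis is worth pursuing.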